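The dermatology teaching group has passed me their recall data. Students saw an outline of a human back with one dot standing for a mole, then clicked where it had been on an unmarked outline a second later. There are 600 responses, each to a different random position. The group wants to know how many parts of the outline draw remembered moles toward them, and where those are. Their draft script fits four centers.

That script will return four whatever students do. Moving its centers to the shoulders and hips would leave the number just as untested. There could be more regions, some stretched along the outline, and single responses carry too little bias to show them clearly.

I need the whole density, so I'll ask for serial reproduction. We start 500 chains at uniformly random positions, show each dot for one second, wait one second, and collect the click on a randomly shifted outline. That click becomes the dot for a student new to the chain. Shared biases build up over about 20 rounds, and we continue if the distribution is still changing.

I'll smooth the endpoints with a Gaussian about 0.025 of image size wide, then describe each region's position, strength and elongation. A peak counts only if it appears in both halves of the chains and at neighboring widths. Since clicks also collect wherever noise is low, I'll check that nearby errors align more often than chance. My count will carry its exposure and kernel width, because either can change it.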